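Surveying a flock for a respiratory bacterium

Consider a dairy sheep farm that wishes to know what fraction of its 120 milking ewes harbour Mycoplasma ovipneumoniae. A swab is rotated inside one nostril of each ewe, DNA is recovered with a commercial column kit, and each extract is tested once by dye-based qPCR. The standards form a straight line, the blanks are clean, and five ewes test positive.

Results like these arise from two things: how much target the swab collects and how well the extract lets it amplify. A nasal swab gathers mucus, debris and host cells, and the purified extract may still inhibit PCR completely. Standards prepared in clean buffer cannot reveal this.

Tenfold dilution costs about 3.3 cycles, so it pays whenever it removes a longer delay. With sheep nasal extracts, it can yield several times as many positives. Test every extract, especially the apparent negatives, both neat and at 1:10, and accept either well if its melt peak is correct. Calculate ΔCq = Cq(diluted) − Cq(neat), reading values clearly below 3.3 as inhibition. Choose the working dilution by comparing the number detected only after dilution with the number detected only neat. This local check matters because the evidence covers few animals and assays.

Dilution cannot supply organisms that the swab never collected, and most carriers may still be missed. A carriage survey should therefore sample the nasopharynx, which gives more target, less background DNA and less inhibition.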